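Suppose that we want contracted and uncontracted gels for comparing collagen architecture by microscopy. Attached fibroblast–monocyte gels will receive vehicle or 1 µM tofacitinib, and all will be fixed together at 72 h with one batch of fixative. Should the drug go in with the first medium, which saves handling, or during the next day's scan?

Uneven fixation is the familiar hazard, but these specimens are processed together. Notice instead that the two options reach a slowly developing process at different stages. Because the signals in play can change along the way, a longer exposure need not achieve everything that a shorter, later one does.

Which option works has to be learned by experiment. In this system, tofacitinib supplied at the outset lets contraction proceed, whereas addition at 24 h largely stops it. The reason is unknown, and a TGF-β receptor inhibitor shows the reverse order. Saving a handling step would probably leave us with two sets of contracted gels.

We therefore choose the next day. Keep the gels drug-free for 24 h, check that they have not begun to shrink, and add 10 µL of 100 µM tofacitinib per millilitre of existing gel and medium. Since the timing rests on limited evidence, first compare both addition times against vehicle in triplicate, and measure the areas before booking the microscope.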